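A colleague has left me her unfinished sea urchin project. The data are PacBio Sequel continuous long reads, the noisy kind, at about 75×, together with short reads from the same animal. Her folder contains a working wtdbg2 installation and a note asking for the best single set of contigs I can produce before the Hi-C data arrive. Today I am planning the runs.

Most people would first rank a few runs by BUSCO score and delete the rest. I hesitate because a total doesn't tell me which genes are present. With Nanopore data, ordinary and homopolymer-compressed seeds can recover different genes and leave different breaks, making a merge better than either. My reads are also rich in insertions and deletions, so the reasoning should carry over, although I must test that here.

I will assemble twice with the Sequel preset, setting `-p 0 -k 17` once and `-p 19 -k 0` once. From identical BUSCO searches, I will count identifiers complete only in the poorer run. That count over the number searched is about the most completeness I could gain. A whole-genome alignment will expose any extra joins.

Given something to gain, I will try quickmerge, making the fuller assembly the query and starting from `-ml 10000` and an `-l` close to its partner's N50. Before polishing any of them, I will compare all three. The merge stays if it is more complete and more contiguous without becoming bloated or duplicated. Polishing and purging follow.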